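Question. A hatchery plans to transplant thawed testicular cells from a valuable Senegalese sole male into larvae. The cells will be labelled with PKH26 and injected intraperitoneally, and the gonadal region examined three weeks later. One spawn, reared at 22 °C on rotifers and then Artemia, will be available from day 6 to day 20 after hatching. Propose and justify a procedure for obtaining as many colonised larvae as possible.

Model answer. The open choice is when to place a graft in a host that is developing quickly. Immune immaturity argues for the earliest date, but escaping rejection is only one requirement. The cells must also settle in a tissue that is itself changing, and if that tissue is receptive for only a short time, an injection can be too early as well as too late.

Here the tissue is the larval gonad. A brief receptive period is a possible explanation, not an established one, and its timing cannot be deduced. In this species, incorporation is about a quarter at the onset of metamorphosis, against roughly a tenth or less in younger pelagic larvae and in those finishing metamorphosis. Injecting on day 6 would therefore sacrifice over half the attainable positives.

The hatchery should inject as metamorphosis begins, about day 10 at this temperature. Staff should stage larvae daily as that date nears and select those around 5.2 mm, accepting early eye migration but excluding fully settled fish. After one minute in 75 mg/L MS-222, each receives about 13 nL through a needle with a 40–60 µm opening. Recipients are then reared in replicate batches at about 20 °C, alongside uninjected siblings, until scoring.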